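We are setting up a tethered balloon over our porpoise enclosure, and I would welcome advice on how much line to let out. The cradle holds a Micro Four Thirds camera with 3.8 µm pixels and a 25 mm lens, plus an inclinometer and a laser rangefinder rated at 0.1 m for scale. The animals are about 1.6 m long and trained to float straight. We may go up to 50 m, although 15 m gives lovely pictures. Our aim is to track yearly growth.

Each length comes from multiplying pixel count by pixel pitch p and height H, then dividing by focal length f. A 2% height error therefore gives a 2% length error. Your cradle tilts and ranges onto water just as a drone does, so its effective height error, s, may be several times the rating. At 15 m, that could swamp the benefit of finer detail.

1. Begin at 40–45 m, where the scatter may be half as large or less, with similar mean accuracy.

2. Calibrate the lens, correct ranges for tilt, and smooth out false readings.

3. Photograph a measured float on separate ascents to several heights. The supporting evidence is limited and comes from drones, so your rig needs its own estimate.

4. Find the marking error k, in pixels, by marking images repeatedly. Fit the relative standard deviations to CV² = (s/H)² + (kpH/(fL))² + c², where L is target length and c is height-independent variation. Use metres throughout.

5. Work near H = √(Lfs/(kp)). For your porpoises, s = 0.35 and k = 2 would give 43 m. Verify bias, spread and landmark visibility on fresh ascents.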